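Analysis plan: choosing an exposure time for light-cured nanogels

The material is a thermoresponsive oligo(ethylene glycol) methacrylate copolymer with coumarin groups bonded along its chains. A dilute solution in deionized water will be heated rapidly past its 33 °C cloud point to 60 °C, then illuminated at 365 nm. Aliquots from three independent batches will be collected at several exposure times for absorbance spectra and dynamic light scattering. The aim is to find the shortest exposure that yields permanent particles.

Preparation will remain entirely aqueous. Co-precipitation from tetrahydrofuran would be warranted if curing relied on a free dithiol and amine reaching acrylates inside collapsed polymer, because such reagents may stay in the surrounding water. Here the links form by dimerization of coumarins bonded to the chains. Every aggregate therefore contains its own crosslinker, and no reagent has to enter it.

The analysis will follow the ordinary course.

1. Estimate conversion as 1 − A(t)/A(0), where A is the coumarin absorbance near 320 nm. Read the spectra cold and correct for residual scattering.
2. Measure each aliquot's diameter and count rate at 60 °C, at 15 °C and again at 60 °C.
3. Treat an unexposed aliquot identically to establish the signal from redissolved chains.
4. For surviving particles, calculate volume swelling as the cube of the ratio of cold to hot diameter.

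The selected exposure will be the shortest at which all batches scatter well above the unexposed control when cold and recover their original size when warmed.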